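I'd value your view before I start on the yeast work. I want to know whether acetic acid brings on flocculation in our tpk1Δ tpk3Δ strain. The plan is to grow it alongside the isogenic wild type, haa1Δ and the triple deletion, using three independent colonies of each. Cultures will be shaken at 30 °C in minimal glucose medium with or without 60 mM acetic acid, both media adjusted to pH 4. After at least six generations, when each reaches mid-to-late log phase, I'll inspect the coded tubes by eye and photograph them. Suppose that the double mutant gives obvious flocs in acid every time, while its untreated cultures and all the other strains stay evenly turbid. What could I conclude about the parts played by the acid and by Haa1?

If this experiment gave a wrong answer despite clean controls, the most likely hidden step would be scoring an evenly turbid tube as free of aggregates. Clusters of a few cells are invisible by eye, so the untreated double mutant could already be slightly sticky. However, going from microscopic clusters to obvious flocs containing thousands of cells would still be a large effect of the acid. Overturning that reading would require comparable aggregation in the untreated tubes, which would be visible. Small clusters therefore limit only the stronger claim that there is no adhesion at all without acid.

A second possibility concerns the triple deletion. Cells lacking Haa1 are sensitive to acetic acid, and at pH 4 roughly 50 mM of the acid is in its membrane-permeant form. An arrested or sparse culture might fail to flocculate simply because too few healthy cells meet. Here, though, every culture completes at least six generations and is scored at the same growth phase. The haa1Δ strains may arrive considerably later, but they will be growing, dense and thoroughly exposed, so this explanation is unlikely.

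The supposed result would support the conclusion that acetic acid induces visible flocculation in the tpk1Δ tpk3Δ background under these conditions, and that this response requires Haa1. The treated and untreated double mutant establish the role of the acid, while the double and triple mutants in acid establish the requirement for Haa1. The wild type shows that acid alone is insufficient when Tpk1 and Tpk3 are present. The result would not show that Haa1 directly activates flocculin genes or is itself a PKA target, but the plan is sound for the question asked.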